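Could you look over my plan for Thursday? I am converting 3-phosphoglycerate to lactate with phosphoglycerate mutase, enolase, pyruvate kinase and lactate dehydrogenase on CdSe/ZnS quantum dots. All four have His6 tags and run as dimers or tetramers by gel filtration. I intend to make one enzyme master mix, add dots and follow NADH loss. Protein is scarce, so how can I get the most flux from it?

Your gel filtration result matters here, because an enzyme with a tag on every subunit can bridge dots into clusters. Attachment is rapid and strong, so the order of arrival probably decides who sits beside whom. Expect reaction order to beat your master mix, and reverse order to trail it.

Set up one tube with buffer and all the dots. Add mutase, then enolase, then kinase, then dehydrogenase, with a gentle mix and a 10-minute pause after each.

In another tube, add a quarter of the dots, the mutase, another quarter, the enolase, and so on, leaving 10 minutes between additions. This tends to be faster still, presumably because new surface captures more enzyme.

Keep your master mix with dots as one control, and use enzymes without dots as another. Match enzyme concentrations and the final incubation, start with substrate, ADP and NADH, and read triplicates without shaking. The ranking rests on narrow evidence and laboratories disagree, so adopt whichever preparation is fastest in your hands.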